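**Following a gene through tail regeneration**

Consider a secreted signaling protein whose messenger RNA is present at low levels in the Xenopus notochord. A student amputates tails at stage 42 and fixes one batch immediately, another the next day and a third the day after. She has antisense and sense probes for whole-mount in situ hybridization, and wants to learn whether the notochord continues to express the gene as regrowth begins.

Conditions for such a series must be established on the healed tails. The notochord admits reagents readily through a fresh cut, but epithelium closes this route within a day. A protocol suited to the first batch can therefore make continuing expression appear to stop.

Digest the one-day and two-day tails with proteinase K for 15 minutes, allow 10 minutes for every wash in PBS with 0.2% Tween, and develop for about 24 hours in BM Purple with levamisole. Try the enzyme first on spare healed tails at 10 µg/mL and room temperature, adjusting until the notochord stains while the wound epithelium and blastema survive. Shorten development if sense controls darken. Fresh stumps serve as positive controls under both ordinary and extended conditions, although the latter may saturate them.

These timings rest on limited qualitative experience with weak transcripts, and they may not make access equal. Color intensity is thus no measure of abundance across the series. Verify any apparent change by hybridizing on sections or examining a reporter line.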